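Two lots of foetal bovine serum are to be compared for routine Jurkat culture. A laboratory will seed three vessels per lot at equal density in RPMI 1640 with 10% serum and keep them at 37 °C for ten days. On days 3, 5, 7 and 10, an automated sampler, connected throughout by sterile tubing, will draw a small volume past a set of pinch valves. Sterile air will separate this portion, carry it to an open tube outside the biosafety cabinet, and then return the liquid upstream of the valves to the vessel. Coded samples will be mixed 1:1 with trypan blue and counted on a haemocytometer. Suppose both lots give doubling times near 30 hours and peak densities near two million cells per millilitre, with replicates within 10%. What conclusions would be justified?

Trypan blue counts track intact cells, so doubling time measures how fast each serum supports growth and peak density how much. The sampler's open outlet could contaminate cultures only if bacteria travelled back past the valves. However, sterile air drives the sample outwards, the valves close between draws, and the returned liquid has stayed on the sterile side, so the curves can be taken at face value.

The lots support Jurkat growth comparably, and either is suitable for routine culture at 10% in RPMI 1640. Three vessels per lot agreeing within 10% make a large difference unlikely, although a difference of a few per cent would go undetected.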